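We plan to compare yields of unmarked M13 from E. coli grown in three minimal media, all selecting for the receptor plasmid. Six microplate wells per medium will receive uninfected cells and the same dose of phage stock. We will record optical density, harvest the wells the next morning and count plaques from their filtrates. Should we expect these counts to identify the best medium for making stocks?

The standard approach is to infect once and let cultures grow. Its weakness appears during serial passage without fresh hosts, when M13 can vanish while the bacteria keep thriving. These wells are harvested after one night, so that problem does not arise and no extra hosts are needed.

We expect the counts to measure yield directly. For each well, titre will equal plaques divided by the product of plated volume in millilitres and dilution. We will compare mean log titres with confidence intervals and choose the medium with the highest yield.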